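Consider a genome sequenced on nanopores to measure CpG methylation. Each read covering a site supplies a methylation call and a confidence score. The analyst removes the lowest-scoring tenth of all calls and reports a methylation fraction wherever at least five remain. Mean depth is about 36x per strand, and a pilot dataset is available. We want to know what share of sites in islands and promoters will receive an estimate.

Let a site have N calls, each failing with probability q. If reads are independent, the passing count V follows Binomial(N, 1 − q). If q is 0.1 everywhere and N is Poisson with mean 36, V is Poisson with mean 32.4 and almost never falls below five.

But the threshold fixes only the average of q. Reads at one site share a sequence context, which may be consistently hard to call. In the extreme, q could be one at a tenth of sites and zero elsewhere. Mean passing depth would still be 32.4, yet a tenth of sites would vanish at any depth. The mean therefore cannot determine dropout, and the procedure follows from that.

First, hold the threshold constant genome-wide and record N and V per site, treating strands as in the final analysis.

Second, because q varies with context, calculate for each context C and minimum k:

D(C) = count(sites in C with N ≥ k and V < k) / count(sites in C).

Report N < k separately, since filtering did not cause it. Evaluate islands, GC bins, and promoters on either side of an observed-to-expected CpG ratio of 0.6.

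Third, since only passing calls inform a test, derive power from the empirical distribution of V in the targets.

Fourth, (N − V)/N estimates q. Flag survivors where it exceeds the overall discard fraction and reanalyze without them. The estimate is noisy, so many flags arise by chance.

Finally, failure appears commoner at unmethylated sites, so survivor averages may run high. Compare lost, flagged and unflagged sites with any bisulfite data. If losses matter, validate a looser threshold or another caller.

Before counting, assume D is roughly 0.1 for islands in Dorado/Remora-like R10.4.1 pipelines. That value is weakly established and needs remeasuring for other models, chemistries or pooled strands. Uniform thinning is justified only when failure counts look binomial with a common q.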